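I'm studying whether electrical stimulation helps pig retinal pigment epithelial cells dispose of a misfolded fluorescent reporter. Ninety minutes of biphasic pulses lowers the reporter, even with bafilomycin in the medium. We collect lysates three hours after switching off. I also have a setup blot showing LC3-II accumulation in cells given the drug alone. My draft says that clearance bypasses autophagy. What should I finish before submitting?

That claim needs evidence that autophagy was blocked while the current flowed. Pulsing can remove most of bafilomycin's LC3-II signal, so a drug-only blot may be falsely reassuring. Reprobing your stored lysates will not settle it, because the marker had three hours to build up again.

Repeat the experiment in reporter-expressing cells, crossing vehicle or bafilomycin with sham or pulses. Maintain the drug throughout and collect every dish at switch-off. Measure the reporter and LC3-II relative to a loading control. Check that the drug increases LC3-II in the sham pair, then express its increase in the pulsed pair as a fraction of that sham increase.

If the fraction is close to one and reporter loss is undiminished, your claim has support. This may well happen, since the interference has little independent confirmation and may not extend to retinal cells.

If the fraction is far below one, allowing for replicate scatter, withdraw the claim. That outcome would not prove autophagic clearance either, as reduced autophagosome formation, drug inactivation, or cell injury could also lower LC3-II.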